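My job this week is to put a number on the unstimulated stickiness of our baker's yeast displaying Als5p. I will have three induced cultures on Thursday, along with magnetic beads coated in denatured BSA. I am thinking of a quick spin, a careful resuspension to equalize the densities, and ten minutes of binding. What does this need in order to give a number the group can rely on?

That plan would have me overstating the baseline. One spin with gentle resuspension lifts initial adhesion and aggregation in Als5p yeast about 1.7-fold, even without a change of medium.

So I need cultures I can assay as they stand. I'll use supplemented selective synthetic medium with 2% galactose and 50 mM MOPS, pH 5.5, and sample each flask at the same OD, at least 1.0. On Thursday I'll gently pipette unspun 1 ml triplicates, add one bead per ten cells, and measure binding after 10 minutes at 170 rpm and 24°C.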